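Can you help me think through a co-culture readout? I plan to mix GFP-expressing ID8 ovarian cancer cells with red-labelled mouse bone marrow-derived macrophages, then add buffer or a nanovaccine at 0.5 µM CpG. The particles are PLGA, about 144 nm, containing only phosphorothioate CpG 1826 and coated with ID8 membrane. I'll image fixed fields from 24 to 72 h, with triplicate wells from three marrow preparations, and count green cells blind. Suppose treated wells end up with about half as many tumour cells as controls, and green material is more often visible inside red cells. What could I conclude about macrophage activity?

If these results led to a wrong conclusion about macrophages, the likeliest route would be something the buffer comparison cannot reveal: particles harming ID8 cells directly, with macrophages merely clearing the remains. That would require the formulation alone to roughly halve tumour cell numbers. Yet it carries no cytotoxic drug, PLGA and membrane are generally well tolerated, and 0.5 µM is low for nonspecific phosphorothioate toxicity. The same dose of CpG 1826 readily stimulates mouse macrophages through TLR9, particularly in particles that they take up efficiently. Direct toxicity is therefore much the less likely explanation.

A second route would be green signal arriving with the coating, if it were made from GFP-expressing cells. Soluble GFP is mostly lost during membrane isolation, however, and any remainder would be faint and tend to be quenched in acidic compartments. It would also not explain the loss of whole tumour cells.

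The remaining risk is reading too much into the mechanism. Activated macrophages release nitric oxide and TNF, which can slow or kill tumour cells, and a halving requires only one lost doubling over three days. Green inclusions could come from swallowing either live cells or debris. This limits the mechanistic claim, but each of these routes still represents macrophage activity.

The reasonable conclusion is that the nanovaccine most likely increases macrophage antitumour activity, with about half as many ID8 cells remaining and more frequent uptake of tumour material. It would not establish that half the cells were eaten alive, or that the coating confers antigen specificity. ID8-only wells with and without particles should confirm macrophage dependence by showing little difference. Confocal sections would verify internalisation, and time-lapse imaging with a death marker would show whether engulfment precedes death.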